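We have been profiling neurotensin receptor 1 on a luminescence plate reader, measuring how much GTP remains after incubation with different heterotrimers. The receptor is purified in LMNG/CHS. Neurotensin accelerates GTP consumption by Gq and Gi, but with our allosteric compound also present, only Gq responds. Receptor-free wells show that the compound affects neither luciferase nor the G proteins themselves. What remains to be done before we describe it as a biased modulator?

You still need to see whether Gi drops out when the receptor sits in lipid. Micelles, including LMNG/CHS, can silence one coupling for a particular ligand combination while the others keep working. That happens at the receptor, so GTP turnover is as vulnerable as any other readout. Your receptor-free wells and healthy Gq signal cannot rule it out.

Put part of your current batch into bicelles, starting with 12% DMPC:CHAPSO at 2.8:1, and check a GTP standard curve in that mixture. Run detergent and bicelle samples side by side, well below the receptor's inactivation temperature. Give each heterotrimer vehicle, neurotensin, compound and both ligands at saturation. Judge consumption against the matching medium's vehicle wells with Dunnett's test.

Should Gi turnover return with both ligands in bicelles, describe its loss as dependent on the environment. Should it stay flat, test the combination on full-length receptor in cells, using IP1 and a direct Gi activation sensor. Selective loss in both settings would justify calling the compound biased. Too few receptors have been checked to predict your outcome.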